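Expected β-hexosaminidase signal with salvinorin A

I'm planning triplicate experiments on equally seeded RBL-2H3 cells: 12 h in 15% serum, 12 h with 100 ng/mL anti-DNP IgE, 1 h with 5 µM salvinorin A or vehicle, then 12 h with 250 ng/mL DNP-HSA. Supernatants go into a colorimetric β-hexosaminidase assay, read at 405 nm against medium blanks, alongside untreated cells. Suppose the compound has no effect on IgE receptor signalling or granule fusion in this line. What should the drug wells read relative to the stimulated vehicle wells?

Supernatant activity depends on cell number, the fraction of enzyme released and assay background. Salvinorin A could lower it by killing cells, but a substantial fall would require considerable loss before degranulation, which occurs mostly within the first hour after antigen. That is unlikely at 5 µM for this opioid receptor agonist, which is not a general cytotoxin. Later death would tend to leak enzyme and raise the reading. Serum esterases also hydrolyse the compound, limiting prolonged exposure, while the solvent is matched in the vehicle wells.

The medium is not inert either. Serum can supply its own β-hexosaminidase, phenol red contributes absorbance, and twelve hours allows basal release to accumulate. These contributions should be shared by both groups, with matched medium blanks and untreated cells revealing their size. They could narrow the assay window but should not create a drug difference. Salvinorin A itself has negligible absorbance at 405 nm, and there is no particular reason to expect it to inhibit the enzyme.

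The drug wells should therefore read about the same as the stimulated vehicle wells, roughly 100% after blank subtraction, with both above the untreated cells.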